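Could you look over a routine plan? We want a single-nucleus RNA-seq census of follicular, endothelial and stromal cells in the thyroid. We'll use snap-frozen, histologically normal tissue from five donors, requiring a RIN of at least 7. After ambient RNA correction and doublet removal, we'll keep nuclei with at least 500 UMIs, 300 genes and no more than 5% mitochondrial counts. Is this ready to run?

Whenever a census begins with a pass mark, I ask whether some real group habitually falls short of it, because that group will be undercounted. In mammary cultures, for instance, scoring only visible organoids misses the progenitors that make tiny clones.

For your mitochondrial limit to do similar harm, the tissue would need a substantial population whose nuclear profiles are mitochondria-rich for biological reasons. Necrotic tumors have one: cells were dying before surgery, and a 5% limit can remove much of the malignant compartment.

Your tissue is histologically normal, so it has no such dying regions. Since nuclei contain no mitochondria, a high fraction here most likely marks cytoplasmic carryover or a poor preparation, which is what you want removed. Go ahead as written, with the cutoff at 5%.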